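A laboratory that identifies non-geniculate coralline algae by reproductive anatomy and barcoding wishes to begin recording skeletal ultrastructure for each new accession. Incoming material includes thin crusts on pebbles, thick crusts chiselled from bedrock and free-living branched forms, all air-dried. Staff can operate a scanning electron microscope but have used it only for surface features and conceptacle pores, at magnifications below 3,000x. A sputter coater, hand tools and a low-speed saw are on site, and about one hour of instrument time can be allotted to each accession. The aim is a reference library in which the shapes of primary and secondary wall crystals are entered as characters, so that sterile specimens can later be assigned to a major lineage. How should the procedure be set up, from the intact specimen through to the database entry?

I would use fresh, unetched fractures, imaged at fixed anatomical positions, and build the library from fertile, barcoded specimens first.

- Photograph each accession and reserve untreated DNA and voucher material.
- Snap two or three chips, 3 to 5 mm across, perpendicular to the surface and along the growth direction. For thin crusts, notch the pebble from behind and split it. Cleave thick crusts, keeping the base, and split branches lengthwise. Avoid sawn faces, which lose crystal shape.
- Rinse briefly in ethanol and dry overnight below 40°C. Water soaks can etch crystals.
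- Mount fracture upwards, ground with carbon paint and apply about 5 nm of platinum or gold-palladium, since pure gold is grainier.
- Start at 5 kV with a small spot and 5 to 8 mm working distance.

Spend ten minutes mapping, forty imaging and ten logging. Photograph five cells each in the hypothallus and perithallus, plus intact epithallus and meristem, at 10,000x and 30,000 to 50,000x. Practise stigmation on a known specimen first. If a tungsten instrument cannot resolve the crystals, book field emission time.

In Lithophyllum, score primary crystals face-on in the hypothallus, either basal or regrown over a buried conceptacle, since elsewhere the rhomboidal plates can look granular and be misclassified. This may not hold for all material or other genera, so check it in your barcoded specimens.

Score primary (outer) and secondary (inner, radial) walls separately for shape, size and orientation, keeping "absent" distinct from "unresolved". Link entries to tissue, images, preparation, voucher and barcode, and compare only matching tissues. Before assigning sterile material, have two people blindly score several known species per lineage.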